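If particles cross one lung culture later than another, are its cells slower? Not necessarily, because cultures grown in air cover themselves with different depths of liquid, and a deeper layer possibly delays arrival. In general, a measure of movement reflects the medium as well as the process under study.

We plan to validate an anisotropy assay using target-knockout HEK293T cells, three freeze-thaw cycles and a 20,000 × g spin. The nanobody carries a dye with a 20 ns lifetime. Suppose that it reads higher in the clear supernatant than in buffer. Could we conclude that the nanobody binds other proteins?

This too infers an interaction from slowness, so a more resistant medium could counterfeit it.

- Crossing time corresponds to anisotropy.
- Cell transport corresponds to protein binding.
- Liquid depth corresponds to dissolved nucleic acid, probably acting through viscosity.

You could thus discard a perfectly specific nanobody.

Suspect DNA and RNA first, since spinning leaves them in solution. Whereas the liquid layer is measured, these can be removed. Incubate with a Benzonase-type nuclease and 5 mM MgCl2, without EDTA, for 90 minutes at 37 °C, beside an enzyme-free control. Increase digestion until the background plateaus. Only then test optics and nonspecific binding, or set a detection limit.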